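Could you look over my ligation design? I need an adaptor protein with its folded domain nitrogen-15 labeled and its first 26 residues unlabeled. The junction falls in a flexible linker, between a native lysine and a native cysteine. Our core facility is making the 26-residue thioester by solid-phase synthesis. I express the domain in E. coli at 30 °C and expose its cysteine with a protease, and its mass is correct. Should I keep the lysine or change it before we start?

Keep the lysine. It becomes a concern when a fragment is expressed as an Mxe GyrA intein fusion, because Lys, Arg or Gln at that junction can let nearly half hydrolyze before harvest. Gly is then a good first choice in a flexible linker, although results differ among labs and it needs checking on a thiol-free pilot gel. Your thioester is made chemically and never sits on an intein in a cell, so that loss cannot occur. Lysine thioesters generally ligate well, and yours preserves the native protein.

Go ahead with an ordinary native chemical ligation.

1. Confirm the peptide's mass and purity when it arrives, and dissolve it just before use.
2. Set up a small reaction near pH 7 with a thiol catalyst and TCEP. Bring the domain as close to 1 mM as it tolerates, with the peptide in excess.
3. Follow conversion by gel and mass spectrometry, and scale up once it is satisfactory.
4. Purify the full-length adaptor and check that it binds its usual partner.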